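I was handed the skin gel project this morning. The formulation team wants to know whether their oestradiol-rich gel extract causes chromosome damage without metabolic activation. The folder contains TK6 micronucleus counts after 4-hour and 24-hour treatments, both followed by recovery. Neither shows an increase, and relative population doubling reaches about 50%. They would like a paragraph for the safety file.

What have these cells actually experienced? At most, they had one day with oestradiol, which slows cycling and can look negative at that point despite adequate toxicity. I can't count recovery as treatment, since the extract was gone.

Before writing "negative", I need 48 hours with extract, a wash, and about 23 hours in cytochalasin B. I'll include time-matched vehicle controls and find the dose that halves doublings again. Support for this timing is slim, and extending it to a mixture is precautionary, so I'll repeat both shorter treatments for comparison.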